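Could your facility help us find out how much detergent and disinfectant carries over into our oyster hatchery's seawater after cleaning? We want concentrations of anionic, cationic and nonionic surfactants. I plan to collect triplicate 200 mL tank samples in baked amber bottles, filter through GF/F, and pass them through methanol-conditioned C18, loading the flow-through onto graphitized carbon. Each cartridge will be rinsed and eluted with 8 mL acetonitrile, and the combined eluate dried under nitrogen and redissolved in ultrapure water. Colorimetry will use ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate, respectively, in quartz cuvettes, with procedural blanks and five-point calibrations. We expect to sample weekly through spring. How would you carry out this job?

A low reading will only be reassuring if each surfactant reaches the cuvette and remains free to react. Sea salt could disturb the dye assays, but rinsing the cartridges should remove most of it. Filtration excludes particle-bound material, which is acceptable if results are reported as dissolved concentrations, although glass bottles and GF/F filters can also adsorb dissolved quaternary ammonium disinfectants.

Elution is a larger concern. Cationic surfactants bind residual silanols on silica-based C18, while graphitized carbon holds sulfates and sulfonates strongly. Neat acetonitrile supplies no competing ions and may leave much of either behind. Procedural blanks and directly prepared calibrations would look normal despite these losses.

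Combining the classes creates a further problem. Anionic detergents and cationic disinfectants form tight ion pairs, especially once concentrated and redissolved in pure water. Ethyl violet and disulfine blue themselves work by ion pairing, so each dye must compete with the oppositely charged surfactant. The assays may then show mainly the excess of one class, making the other appear absent. Cationics can also react with cobalt thiocyanate and inflate the nonionic result. Since both detergent and disinfectant are used here, this interference is plausible, and better elution alone would not remove it.

The job should proceed with two changes. First, replace the pooled acetonitrile extraction with one that separates the classes, using polymeric weak cation and weak anion exchange cleanup after desalting, with acidified and ammoniacal methanol as the respective eluents and the neutral fraction kept for nonionics. Second, before weekly sampling, spike hatchery seawater with the actual cleaning products, singly and mixed, in the sampling bottles and carry it through the whole procedure. This will establish recovery and detection limits, particularly for the insensitive cobalt assay. The original method is quite likely to understate disinfectant carryover, although the size of that bias is uncertain.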